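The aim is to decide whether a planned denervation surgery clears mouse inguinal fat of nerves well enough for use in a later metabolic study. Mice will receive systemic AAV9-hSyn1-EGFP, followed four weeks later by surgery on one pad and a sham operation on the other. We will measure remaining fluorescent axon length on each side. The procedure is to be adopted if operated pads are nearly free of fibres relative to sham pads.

A dark pad demonstrates denervation only if surviving axons would have been visible. Systemic AAV9-hSyn1 can miss this depot's tyrosine hydroxylase (TH)-positive and CGRP-positive fibres. Surgery could thus remove the few green axons, spare many unlabelled ones, and be wrongly approved. Normalising to the sham side would not expose this.

As findings differ among labs, we will first check our vector in unoperated mice at the planned dose and route. Their pads will be co-stained for reporter, TH and CGRP, beside saline controls for autofluorescence, and each marker-positive class will be scored for reporter coverage.

We will retain hSyn1 if it covers both classes. Otherwise we will test EF1α, changing nothing else, and use it if it labels the missed classes, despite its higher background. Injection, titre and capsid will be investigated only if both fail.

Because even EF1α may leave some axons unlabelled, the surgical cohort will receive the same stains. We will adopt the operation if reporter, TH and CGRP fibres are all nearly absent relative to sham, and revise it if either class persists.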